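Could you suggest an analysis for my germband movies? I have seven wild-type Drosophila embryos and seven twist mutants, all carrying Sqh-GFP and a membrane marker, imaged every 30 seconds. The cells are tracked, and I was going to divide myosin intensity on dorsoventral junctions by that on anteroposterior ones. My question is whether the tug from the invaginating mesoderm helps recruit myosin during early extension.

Your ratio responds both to how polarised the cells are and to where they point. The mesoderm can turn myosin-rich junctions towards the dorsoventral axis, so wild type could score higher with identical recruitment. I would separate the two effects as follows.

1. Set time zero at extension onset, and confirm the timing against the first lateral ectoderm divisions. Make sure that Sqh-GFP dosage and imaging match.
2. Plot cell elongation, cell orientation and junction orientation through time. Your ratio is suspect wherever the genotypes diverge.
3. For every cell and frame, fit mean junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, where θ is the junction's angle from the anteroposterior axis.
4. Compute that cell's unprojected amplitude, A = √(a² + b²), and only then average within the embryo. This order matters more than anything else here. If you average a and b first, differently oriented cells cancel and alignment gets back into the answer.
5. Compare A and dA/dt between genotypes, counting each embryo once. These are your recruitment tests. Show mean junctional density beside them.
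6. Calculate the tilt from dorsoventral, δ = ½·atan2(−b, −a), and compare |δ|. Plot the projected score, A·cos2δ, as well. If the mutants fall behind only after projection, the evidence points to alignment.
7. Find each genotype's noise floor by shuffling intensities among a cell's junctions and refitting. Noise inflates A most in the dim early frames.
8. On junctions parallel to the pull, compare rates of length and intensity change. Recruitment by stretch predicts a faster density gain in wild type than in mutants of the same stage. Equal density despite stretching suggests compensation for dilution.

Labs have reached differing conclusions on this question, so let these checks decide for your embryos. Give confidence intervals, because similar curves can still hide a small mechanical response.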